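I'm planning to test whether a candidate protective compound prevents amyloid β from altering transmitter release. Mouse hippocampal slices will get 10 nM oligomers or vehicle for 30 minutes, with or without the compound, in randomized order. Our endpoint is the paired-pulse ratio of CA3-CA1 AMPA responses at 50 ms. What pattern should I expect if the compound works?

Your endpoint is one number governed by two things, the sender and the receiver, and your treatments reach both. In any such arrangement, a normal value can mean either that nothing has moved or that two disturbances balance.

The simple expectation is that oligomers lower the ratio and your compound restores it. However, oligomers might also desensitize resting AMPA receptors and nudge the ratio upward, leaving you apparently nothing to rescue. A compound that corrected only release could then raise the ratio above control and look harmful. Treat that as a possibility to check: the masking account is unreplicated, and whether desensitization usually lowers the ratio varies between labs.

So no pattern of ratios will establish protection, and an unchanged ratio under amyloid doesn't show that release is normal. Run all four groups with FM1-43 unloading or pHluorin imaging. At your dose, look for faster release with oligomers that returns to control with the compound. Don't carry that expectation to 400 nM, where release can fall.

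Keep the recordings as secondary evidence, with 100 µM cyclothiazide in every group to block desensitization. Match solvent and exposure, let responses settle for at least 10 minutes, and measure the blocker's own influence against time-matched slices without it. Where the methods conflict, judge your compound mainly on the imaging.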